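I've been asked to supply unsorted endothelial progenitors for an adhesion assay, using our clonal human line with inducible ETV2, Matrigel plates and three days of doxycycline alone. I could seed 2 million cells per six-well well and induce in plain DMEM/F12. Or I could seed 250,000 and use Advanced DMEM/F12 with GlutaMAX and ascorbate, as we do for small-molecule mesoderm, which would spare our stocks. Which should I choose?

The second appeals to me because it's familiar, but its good record was earned on a different task. When I carry a recipe across, I carry every component, including those I've stopped noticing, and there's no guarantee that they all push the way I now want to go.

So what is in that bottle? People call it basal, yet it contains insulin, and insulin lowers the purity of an ETV2-only induction. I should expect about 30% CD31+CD144+ cells from that medium. Insulin can't be the whole story, since mTeSR has it too and gives about 80%. Perhaps generous feeding keeps unconverted cells going, though that isn't established. Either way, I'd be scoring the adhesion of a mixture and calling it endothelial.

I'll take the first route, because near confluence and plain, insulin-free DMEM/F12 should give me over 95%. The price is that cell numbers fall, so I have to grow the stocks beforehand. I'll plate my 2 million in mTeSR with 10 µM Y-27632, check the monolayer after 24 hours, and rinse well. Then it's 1 µg/mL doxycycline in fresh plain medium each day until the 72-hour harvest, and I won't slip in ITS or standard B-27 when the cells thin out.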